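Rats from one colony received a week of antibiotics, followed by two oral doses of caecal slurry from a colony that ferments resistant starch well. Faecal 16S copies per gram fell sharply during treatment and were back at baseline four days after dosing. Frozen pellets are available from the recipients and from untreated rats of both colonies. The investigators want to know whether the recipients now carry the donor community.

Reporting success would mistake regrowth for engraftment. Universal primers count donor bacteria, D, together with native bacteria, N, so the assay reads T = D + N. Survivors can refill the gut within days, restoring T even when D is zero.

Separating the terms requires variants that reveal their origin. Sequence both untreated colonies and score each variant:

S = log2(donor abundance / recipient abundance) + log2(donor prevalence / recipient prevalence).

With adjusted differential-abundance P below 0.05, scores above 4 mark donor variants and scores below −4 mark native ones. Engrafted animals should approach donor counts of the former and retain few of the latter. Add antibiotics-only controls to show unaided recovery.

D also depends on time. Depleted Jackson mice resemble Taconic donors about a week after gavage, but after about a day of co-housing. Rat timings may differ, so sample early and then weekly for four weeks.

Finally, D depends on direction. Gavage can work one way and fail in reverse, so pilot each direction, without assuming that co-housing rescues a failure.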